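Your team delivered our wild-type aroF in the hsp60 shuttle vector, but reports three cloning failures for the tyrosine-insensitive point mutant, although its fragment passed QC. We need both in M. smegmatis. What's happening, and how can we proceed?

The likeliest explanation is that the mutant is toxic to the E. coli cloning host. The hsp60 promoter is active there, and tyrosine-insensitive AroF could drain PEP and erythrose 4-phosphate without the feedback that restrains the wild type, even on rich medium. Fragment QC confirms the starting DNA, but not that cells will tolerate it.

Toxicity isn't certain, and the failed clones are the quickest check. Promoter deletions, frameshifts or reversions point to it. Only empty vector, or no colonies, fits either toxicity or an assembly problem, including a cloning site created by the mutation. Mutagenesis of the delivered wild-type plasmid would bypass an assembly problem.

I'd skip E. coli for the mutant. Ligate into dephosphorylated vector, desalt and electroporate directly into M. smegmatis, alongside a vector-only ligation. Yields will be low, so plate the whole recovery and allow three to five days. The wild-type plasmid can go in as delivered. Screen by PCR across a vector-insert junction, sequence the promoter and whole gene, and freeze stocks early. Sequence amplicons, since rescuing the plasmid into E. coli would bring the problem back.

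If M. smegmatis also rejects the mutant, move both alleles into a tetracycline-inducible mycobacterial vector, which keeps the comparison matched. Clone without inducer at 30 °C, include small colonies, and sequence the whole plasmid. In M. smegmatis, test three transformants of each with about 0, 10, 50 and 100 ng/mL anhydrotetracycline, alongside empty vector.

An integrating vector with a weaker promoter is another fallback. Cloning at 25 to 30 °C in a copy-reducing strain such as CopyCutter EPI400 might rescue the hsp60 construct, but I wouldn't delay the electroporation for it.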